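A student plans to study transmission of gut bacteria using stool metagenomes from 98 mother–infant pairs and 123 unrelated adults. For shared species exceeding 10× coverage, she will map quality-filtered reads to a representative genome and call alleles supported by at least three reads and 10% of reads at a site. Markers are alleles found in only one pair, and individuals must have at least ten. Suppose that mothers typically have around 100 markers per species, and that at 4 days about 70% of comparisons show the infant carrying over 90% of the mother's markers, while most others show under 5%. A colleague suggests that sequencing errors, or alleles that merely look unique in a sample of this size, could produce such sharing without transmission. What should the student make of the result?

She should read the result as strong evidence that, in about 70% of these comparisons, the infant carries its mother's strain, as expected from early maternal transmission. Neither of the colleague's explanations comes close to producing this pattern.

Sequencing errors are too rare. With a rough error rate of 0.1% per base after filtering, the chance of seeing the same wrong base in three of ten reads at a given site is around one in ten million or less. At greater depth, the 10% requirement provides further protection. A few false alleles may be called across a whole genome, but explaining the result would require the same errors at more than 90 particular sites in both mother and infant. Systematic errors can recur, but they would also appear in unrelated people and so be excluded as markers.

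It is true that an allele unique in this sample need not be unique in the population. However, an allele absent from the other people with adequate coverage is usually uncommon, at roughly a few percent or less for a well-sampled species. An independently acquired strain might therefore match a few of the mother's 100 markers, which fits the comparisons below 5%. Because markers are linked, an infant could occasionally match nearly all of them by picking up the same rare lineage elsewhere. For that to happen in 70% of comparisons, though, those lineages would have to be common, and their alleles would then have failed the uniqueness filter.

The split between almost complete sharing and almost none is just what acquiring or not acquiring a whole strain should give. Since the infants are only four days old and their mothers have established gut communities, mother to infant is the natural direction. The low-sharing cases most likely carry a strain from another source, or one too scarce to detect in the mother's stool.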